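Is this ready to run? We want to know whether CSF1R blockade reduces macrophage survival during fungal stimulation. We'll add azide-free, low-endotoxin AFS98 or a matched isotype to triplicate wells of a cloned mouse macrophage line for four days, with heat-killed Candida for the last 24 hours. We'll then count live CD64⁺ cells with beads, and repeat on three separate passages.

Preservative or endotoxin would be the usual concern in a long incubation, but your antibody grade deals with both.

You are also letting single molecules decide what gets targeted and counted. That goes wrong when unexamined populations share them and are mistaken for the intended one. In the Candida-infected mouse tongue, four days of blockade largely removes CD64-high Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells hold roughly steady, so rules from other organs misidentify the casualty.

Such confusion needs a second cell type, and your wells contain one macrophage clone. Every live cell that you count or lose is a macrophage. Go ahead with the CD64 gate, and compare absolute counts with the isotype wells.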